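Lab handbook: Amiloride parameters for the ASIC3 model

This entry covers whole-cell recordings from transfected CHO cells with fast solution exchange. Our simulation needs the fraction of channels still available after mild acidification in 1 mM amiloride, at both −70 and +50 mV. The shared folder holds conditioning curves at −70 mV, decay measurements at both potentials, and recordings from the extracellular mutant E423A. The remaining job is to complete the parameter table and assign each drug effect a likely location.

Amiloride is positively charged and blocks within the membrane field, so its pore occupancy falls at +50 mV. Its shift of steady-state desensitization nearly disappears there too, although other gating effects remain. Copying the −70 mV shift could exaggerate it about fivefold.

1. Schedule control and drug curves concurrently at both voltages. The shift varies between datasets, so archived curves are a poor comparison.

2. Match pipette solutions and external calcium. Lowering calcium greatly enlarges the shift and could be mistaken for a voltage effect.

3. Start at pH 8, condition for 20 seconds, and test at pH 6. Include amiloride only during conditioning to minimize block of the test response. Try longer conditioning too, since the drug slows equilibration.

4. At +50 mV, sample every 0.05–0.1 units around the control midpoint, because the expected shift is only about 0.1. Keep acidic points in case it proves larger.

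5. Fit normalized peaks to 1/[1 + 10^(n(pH50 − pH))]. Leave n free, because amiloride flattens the curve. Enter a separate control-minus-drug midpoint for each voltage.

6. At both voltages, measure fractional block, the desensitization time constant, and the pH 7 to pH 6 current ratio, which roughly cancels block. Drug effects on the last two should persist, so neither predicts the midpoint. Voltage dependence suggests a site inside the field, and independence suggests one outside.

7. Inspect each mutant without drug before interpreting it. E423A substantially moves the baseline midpoint, so its missing drug response may reflect disrupted gating. The pore mutant G445C is a cleaner check because it reduces the shift while sparing the baseline, though it needs wild-type coexpression.

8. Record agreement between voltage and mutant results as support for a pore contribution. The site remains unproven, and others may exist. Two voltages cannot define the curve between them, so measure any intermediate potential the model needs.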